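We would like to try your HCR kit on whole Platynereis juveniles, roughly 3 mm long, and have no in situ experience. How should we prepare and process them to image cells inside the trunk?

I would process them whole, with a light proteinase K digestion, as getting through the cuticle is the main challenge. Start with an abundant gene of known pattern and a no-probe control.

Starve the worms for two days to reduce gut fluorescence. Relax them in equal parts seawater and 7.5% magnesium chloride, then fix in 4% paraformaldehyde for two hours at room temperature. Wash in PBST (RNase-free PBS with 0.1% Tween-20), dehydrate into methanol and store at −20 °C at least overnight.

Rehydrate gradually and compare 5, 10 and 20 minutes in 20 µg/mL proteinase K at room temperature, choosing the shortest that labels the interior. Rinse in 2 mg/mL glycine, refix for 20 minutes and wash. Alongside, leave a few worms untreated and give others 30 minutes at 37 °C in the depigmenting solution DEEP-Clear S1 instead of protease, then wash. S1 brightens deep cells in planarians but may not in Platynereis, so compare single optical planes inside the trunk.

Prehybridize for 30 minutes, then hybridize overnight at 37 °C with about 16 nM probe. Wash four times for 15 minutes in warm probe wash buffer, then twice in 5× SSCT. Heat each hairpin separately to 95 °C for 90 seconds, cool for 30 minutes and amplify overnight at 60 nM each, in darkness at room temperature.

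Wash thoroughly in SSCT, add DAPI, clear in 80% glycerol and mount with spacers for confocal imaging. Use 647 for your weakest gene, since chaetae and glands autofluoresce at shorter wavelengths. If only the surface labels, cut the worms into short pieces before hybridizing.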